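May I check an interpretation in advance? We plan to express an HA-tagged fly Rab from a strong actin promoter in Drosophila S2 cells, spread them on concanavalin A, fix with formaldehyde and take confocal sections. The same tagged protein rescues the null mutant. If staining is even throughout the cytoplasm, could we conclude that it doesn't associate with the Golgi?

Most reviewers would ask whether the tag disables the protein, which your rescue largely answers. The weaker link is inferring absence from a lack of contrast, when a highly expressed protein divides its time between membranes and solution. Crosslinking retains both populations, and a large dispersed one can swamp a small concentrated one. Your Rab could occupy the Golgi and still give an even image, so that conclusion could be a false negative.

The precedent is overexpressed Rab12 in HeLa cells, whose Golgi pool can be invisible under cytosolic signal, wherever the tag is placed, until the cytosol is removed ahead of fixation. Findings differ among laboratories, and insect membranes differ in sterol content, so you'll need to test this.

Start with 40 µg/mL digitonin in acetate buffer on washed, living cells, for 5 minutes on ice. Wash, incubate for 5 minutes in fivefold buffer, wash and fix. Run unextracted and untransfected cells alongside, and adjust the digitonin until soluble GFP leaves while a Golgi marker stays intact. If all your signal disappears, replace the high-salt step with ordinary buffer. Should the Golgi remain blank, report only that you detected no extraction-resistant pool there.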